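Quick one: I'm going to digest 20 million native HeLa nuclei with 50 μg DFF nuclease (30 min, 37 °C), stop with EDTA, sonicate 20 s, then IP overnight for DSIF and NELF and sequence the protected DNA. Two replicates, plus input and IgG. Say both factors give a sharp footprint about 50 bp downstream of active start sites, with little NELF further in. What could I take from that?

The first thing to weigh is whether digestion could dismantle the complexes you want to map. DFF cuts accessible double-stranded DNA, and its bulky shape makes it poor at reaching DNA covered by protein. It also leaves the nascent RNA intact. Engaged Pol II is held very stably by the RNA–DNA hybrid and its clamp, so cutting the flanking DNA should release it as an intact particle. Disruption would mainly cost you signal, and it would hardly create a sharp footprint for two factors at the same position, enriched over input and IgG. Movement during the 30 minutes should also be slight, since isolated nuclei have lost most of their nucleotides.

The other question is whether NELF could fall off during an overnight IP without crosslinking. Some may, but to explain your pattern it would have to be lost selectively from gene bodies while surviving at promoters. A weak, transient association downstream could be missed, but major selective loss is less likely than the established behaviour, in which NELF leaves at pause release and DSIF travels on with the polymerase. Your DSIF track helps here, because gene-body DSIF with a falling NELF-to-DSIF ratio would show that you recovered elongating complexes and that they carry less NELF, beyond simply being sparser.

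So you could take the result as good evidence that DSIF and NELF associate with promoter-proximally paused Pol II at about +50, and that stable NELF association is largely confined to that region, consistent with its departure on entry into productive elongation. The footprint represents protection by the whole polymerase complex, so it doesn't mark either factor's own DNA contact or the exact active-site position. Separate IPs also don't strictly prove that both factors occupy the same molecule, and occupancy alone won't give you pause duration or show that they cause the pause.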